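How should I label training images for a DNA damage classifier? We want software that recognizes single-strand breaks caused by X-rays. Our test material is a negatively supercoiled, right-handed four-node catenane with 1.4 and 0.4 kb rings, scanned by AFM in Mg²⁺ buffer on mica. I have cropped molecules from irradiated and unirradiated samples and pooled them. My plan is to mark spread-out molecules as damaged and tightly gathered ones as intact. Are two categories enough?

**Best answer:** These pictures form when a three-dimensional molecule flattens onto mica, and with Mg²⁺ much of its linking deficit can move from writhe into twist. Most plectonemic crossings vanish. The right-handed link, however, induces positive writhe, letting a nicked large ring fold into a loop that the small ring surrounds. Negative supercoiling counteracts that folding. Your gathered molecules may therefore be enriched for breaks, and your labels could teach the software the opposite of the truth.

Start by scanning intact and nicked unlinked plasmids under your conditions. If the intact ones keep few crossings, anticipate more clustering among broken catenanes. Next, prepare untreated and enzymatically nicked catenanes, check them on a gel, and take your training labels from those known states. This also tests the effect, which is documented for only one geometry.

Annotate shape separately, allowing open, clustered, taut, bow-tie and unclassified forms, and retain crops that cannot be traced. Since the shapes overlap between states, estimate damage from population proportions instead of trusting individual calls.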